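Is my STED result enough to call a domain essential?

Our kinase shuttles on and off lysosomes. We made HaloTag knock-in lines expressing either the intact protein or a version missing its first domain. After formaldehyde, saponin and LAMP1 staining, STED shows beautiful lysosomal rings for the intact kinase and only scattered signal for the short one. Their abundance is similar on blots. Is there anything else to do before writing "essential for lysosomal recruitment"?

**Accepted answer:** Look at both lines before fixation. Higher resolution cannot recover molecules lost during preparation. Fixative or saponin can erase real lysosomal binding, and may affect one variant more than another. The reverse happens too: when cytosolic protein washes away, a badly recruited variant can display convincing rings.

Label with a cell-permeant Halo ligand, add an independent live lysosome marker, and use a confocal at 37°C. Expose for measurable cytosol without clipping the bright spots. Threshold only the marker, by the same rule in both lines. For roughly 25 cells each, across separate sessions, subtract background and calculate:

Percent recruited = 100 × summed Halo signal in the lysosome mask / summed Halo signal in the cell.

Free HaloTag supplies the baseline. If the short form falls near it while the intact kinase sits clearly above, the domain is needed for efficient recruitment, although some binding may remain.

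Not every protein suffers these artifacts, and published experience conflicts, so repeat the measurement after your staining protocol to see whether yours does.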